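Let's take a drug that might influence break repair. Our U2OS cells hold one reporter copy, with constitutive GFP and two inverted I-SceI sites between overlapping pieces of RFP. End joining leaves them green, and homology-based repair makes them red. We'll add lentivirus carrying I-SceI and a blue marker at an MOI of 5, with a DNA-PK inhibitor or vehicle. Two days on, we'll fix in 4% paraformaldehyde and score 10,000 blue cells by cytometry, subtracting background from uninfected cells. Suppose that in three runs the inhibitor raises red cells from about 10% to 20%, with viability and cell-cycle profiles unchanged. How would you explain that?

Picture a cell after the virus arrives. It spends many hours reverse transcribing, integrating and expressing the vector before its reporter is cut. Ku then grabs the ends, and DNA-PK normally helps join them quickly. With the kinase inhibited, joining stalls, and ends that linger have more chance of being resected until the matching RFP sequences can pair. Red protein then takes hours to accumulate, and fixation preserves that record without undoing the repair.

Some blue cells won't have been cut by day two, and they will look just as green as cells that joined their ends. That matters if you call the green fraction end joining, but your comparison rests on red cells, which require a repair event. For cutting alone to explain the result, the inhibitor would have to roughly double the fraction cut in time to turn red. Both arms get the same virus, you gate on cells expressing it, and there is no good reason for DNA-PK inhibition to boost I-SceI that much. Similar blue intensity in your existing data would confirm comparable expression.

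The drug could also hold cells in S or G2, where resection is favoured, or selectively kill cells that would have stayed green. Doubling the red share through death alone would mean losing over half of the non-red cells. Your unchanged viability and cell-cycle profiles argue against either effect being large enough.

I would explain it as competition between pathways: inhibiting DNA-PK slows classical end joining and diverts more breaks into homology-based repair, roughly doubling its yield at this reporter. With overlapping RFP pieces flanking the cuts, the likeliest route is single-strand annealing, so I wouldn't claim RAD51-dependent recombination specifically. Report the twofold rise in red among transduced cells, and describe the remainder simply as non-red.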